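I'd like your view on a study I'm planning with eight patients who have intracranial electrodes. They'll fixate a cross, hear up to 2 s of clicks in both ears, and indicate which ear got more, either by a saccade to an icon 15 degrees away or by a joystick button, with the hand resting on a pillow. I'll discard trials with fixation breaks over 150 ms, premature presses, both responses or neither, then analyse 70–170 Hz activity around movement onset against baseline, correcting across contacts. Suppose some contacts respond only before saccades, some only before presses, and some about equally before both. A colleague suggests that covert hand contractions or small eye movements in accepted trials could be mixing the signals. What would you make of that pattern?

I would start by asking what mixing would have to do to produce all three kinds of contact. The exclusions could certainly miss a slight hand contraction or a microsaccade. But for a purely hand-related contact to respond equally on saccade trials, the covert contraction would have to recruit about as much activity as a real press, consistently and at the right time. I would then expect the other hand contacts to respond on those trials too, yet some stay selective. The same argument applies to the eyes. With a supported hand, monitored fixation and double responses removed, I expect small leakage, which would tend to weaken selectivity. It is a poor explanation for equal responses alongside selective ones.

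I also wonder about eye muscle potentials, which can reach 70–170 Hz in intracranial recordings. They are brief, concentrated at saccade onset and strongest near the orbits and temporal poles. They could account for an occasional saccade-only contact there, but hardly for activity building well before movement, beyond the reach of filter smearing. Location and bipolar referencing should identify those few.

Then I ask what else the two trial types share. Both contain clicks and a decision, so a contact responding in both need not be carrying a motor command. That matters for the label, particularly in auditory cortex. Comparing alignment to the clicks with alignment to movement would help distinguish sensory responses from activity leading up to the choice.

I would take the pattern as evidence for saccade-selective, hand-selective and effector-independent activity before the response, and I would not redesign the study over covert movements. Forearm electromyography would be optional reassurance. I would describe the shared contacts as active before both responses, reserving any claim that they accumulate evidence until their activity is shown to track the click difference and decision time.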